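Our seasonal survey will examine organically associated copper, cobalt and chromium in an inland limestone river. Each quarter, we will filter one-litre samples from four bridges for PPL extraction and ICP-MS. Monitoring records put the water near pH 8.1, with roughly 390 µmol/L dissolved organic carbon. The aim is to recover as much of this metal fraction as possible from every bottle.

All filtrates will be acidified to a verified pH of 2 with trace-metal-grade HCl before extraction. Leaving them unadjusted would spare complexes from acid, but would let most ligands, being charged, carry their metals past the sorbent. Protonation retains about fourfold more organic matter, which more than repays the dissociation. We anticipate roughly doubled copper, quadrupled cobalt and tens of times more chromium. Because these estimates rest on few waters, we will check them with blank-corrected replicates at both pH values. Results will be reported as metal extractable by PPL at pH 2.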